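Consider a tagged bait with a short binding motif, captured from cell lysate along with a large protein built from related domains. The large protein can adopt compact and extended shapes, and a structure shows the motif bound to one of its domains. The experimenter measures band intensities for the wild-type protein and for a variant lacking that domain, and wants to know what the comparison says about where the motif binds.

Let site i be accessible for a fraction a_i of the time, with dissociation constant K_i when exposed. At free bait concentration L, well below saturation, its occupancy is about L × a_i/K_i. Any occupied site can carry the protein onto the beads, so, roughly,

Recovery ∝ Σ a_i/K_i.

Deleting site 1 removes its term and changes the other accessibilities to b_i. If their affinities are unchanged, recovery rises whenever

Σ (b_i − a_i)/K_i > a_1/K_1,

with the sum taken over the remaining sites. The usual prediction of loss silently sets b_i equal to a_i. In a mostly closed protein, however, the right side can be tiny, while the left has ample room to grow. Wild-type is then a low baseline. The same algebra covers a point mutation that unfolds the domain.

The procedure follows from these terms. First ask whether accessibility will change. Favour a gain if the mutation adjoins an autoinhibitory contact in a mostly closed protein with other plausible sites. A unique site gives loss, and an already open protein gives unchanged or lower recovery.

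To shrink every term together, delete the bait's motif or substitute alanine for its most buried hydrophobic residues. This should abolish gained binding too.

To find candidate terms, pair the motif with each domain in AlphaFold Multimer, reconnecting interrupted domains as the structure indicates. Rank by low interchain predicted aligned error and convergence of the five best models, provided that known binding and non-binding controls are distinguished.

To bring accessibility near one, use short fragments in pulldowns, including the established site, candidates and a predicted negative. Multidomain fragments resolve only regions, and dimerising ones may recruit endogenous protein.

Finally, measure full-length variants per unit of captured bait in three or more experiments. Ratios become unstable as wild-type approaches tag-only background. Undiminished recovery plus binding by separate fragments implies extra sites without excluding site 1.

This derivation shows what is possible, but direct evidence is sparse. Test opening with an independent activating mutation, with and without the deletion. Once the protein is fully open, deletion should give no further gain.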